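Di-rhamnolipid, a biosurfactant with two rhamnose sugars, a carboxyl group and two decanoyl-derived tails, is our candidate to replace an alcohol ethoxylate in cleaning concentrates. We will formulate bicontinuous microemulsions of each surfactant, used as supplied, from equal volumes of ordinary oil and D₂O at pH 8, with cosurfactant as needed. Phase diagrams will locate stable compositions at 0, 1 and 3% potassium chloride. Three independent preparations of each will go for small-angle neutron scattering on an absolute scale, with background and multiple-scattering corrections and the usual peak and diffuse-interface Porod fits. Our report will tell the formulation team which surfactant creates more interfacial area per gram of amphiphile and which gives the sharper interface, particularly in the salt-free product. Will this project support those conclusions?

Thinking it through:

At pH 8 the rhamnolipid carboxyl group, with a pKa near 5.5, is almost fully ionised. Charge and two bulky sugars favour curvature around oil, whereas a bicontinuous film needs nearly zero mean curvature. Cosurfactant can compensate, and the phase diagrams will show where, so finding stable samples is already addressed. Counting cosurfactant in the amphiphile mass also keeps the comparison fair at the formulation level.

Stability does not establish that all the surfactant sits in that film, however. Potassium chloride at 1% is about 0.13 M and screens charge within a nanometre. Without it, headgroup repulsion is stronger, and some rhamnolipid could remain as small micelles inside the water domains. Ordinary oil and surfactant both contrast strongly with D₂O, so those micelles would scatter too. Spheres of 2 nm radius have 1.5 square nanometres of surface per cubic nanometre. At just 1% by volume they add 15% to a plausible film area of 0.1 in the same units.

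Their scattering would form a shoulder around 1 to 2 inverse nanometres, within the Porod fitting range. The fit takes area from the amplitude and interface width from the extra decay, so a shoulder can distort both. Background corrections would leave it intact, and replicates would reproduce it. The uncharged ethoxylate has no equivalent electrostatic drive, so the error would not cancel.

Material used as supplied adds another uncertainty. Any water or residual salt changes the true amphiphile mass, and salt would also alter the nominally salt-free condition.

As planned, the project is unlikely to support those rankings securely, especially without salt. Micelles are a credible risk rather than a certainty, but this single contrast cannot reliably exclude them. Proceed with matching samples in deuterated oil and D₂O, fitting both contrasts together with an optional micellar component, and assay each supplied surfactant for active content and salt. Rank area and sharpness only where the order holds with micelles allowed for.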